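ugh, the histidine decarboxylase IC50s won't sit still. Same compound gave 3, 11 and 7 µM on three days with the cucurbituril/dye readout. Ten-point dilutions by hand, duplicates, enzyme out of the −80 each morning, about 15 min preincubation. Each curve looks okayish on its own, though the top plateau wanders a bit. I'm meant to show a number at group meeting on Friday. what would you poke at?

I'd poke at day-to-day enzyme activity first, especially if the wandering plateau is your uninhibited end. You do already have a number, though: the geometric mean is about 6 µM, with a range of 3 to 11 µM over three runs.

Before pipetting anything, compare the raw control rates across days and refit using initial slopes, normalised to each plate's uninhibited and no-enzyme controls. If the data support it, fix the plateaus at 100 and 0%. If the IC50s converge, the fitting caused much of the spread. Otherwise, I'd go in this order:

1. Standardise the enzyme. Use single-use aliquots from one batch, thaw them identically and add fresh, light-protected PLP at a fixed concentration. Keep histidine constant and conversion below about 10 to 15%, since a more active prep can run out of the linear range and inflate the IC50.
2. Time the preincubation exactly, at a fixed temperature. Compare 5, 15 and 45 minutes with matched controls. Increasing potency means slow inhibition, and you should quote the time with the IC50.
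3. Check the dilutions. Make two independent series from one fully dissolved stock, changing tips at each step, and run them on one plate. Disagreement points to pipetting or precipitation, which duplicates from a single series can hide.
4. Check the reporter. Match DMSO in every well, since it can compete for cucurbituril, and run the compound series without enzyme, with and without histamine. Any trend with dose suggests interference, particularly if the wandering plateau is at high compound concentration. Include solvent-free wells too, and cut the DMSO if their response to histamine is much larger, because matching can't restore a lost window. With cucurbit[6]uril and DSMI, a few hundredths of a percent can matter.

You can fit most of that on one or two plates before Friday. Add a reference inhibitor such as α-fluoromethylhistidine if you have it, and if the compound disturbs the reporter, confirm by measuring histamine by HPLC.

For the meeting, show all three curves and say "about 6 µM, range 3 to 11, n = 3, preliminary". That is a perfectly respectable group meeting result.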